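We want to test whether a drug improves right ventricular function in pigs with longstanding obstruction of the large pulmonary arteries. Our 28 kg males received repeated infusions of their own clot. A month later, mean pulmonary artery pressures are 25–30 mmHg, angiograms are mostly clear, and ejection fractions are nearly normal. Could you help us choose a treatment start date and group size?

Nearly normal readings like these arise because pigs dissolve injected clot, leaving your drug little to improve. Establish a lasting load first. Beads lodge too peripherally, whereas long silk alone forms persistent proximal plugs.

Ventilate with room air at normocapnia. Through a long 6 Fr pulmonary sheath, forcefully flush sterile 15 cm strands of size 0 silk, one per 10 mL syringe of saline, while recording pressure. Expect to use 15–30 per session. Treat left, right, then left at weekly intervals, sparing the right cranial lobe. Stop once mean pulmonary pressure exceeds 40, 45 and 50 mmHg, respectively. Stop earlier for falling cardiac output, mean systemic pressure below 60 mmHg or complete occlusion.

Randomize four weeks after the last session, once angiography confirms the plugs. Expect pressure near 50 mmHg and right ventricular ejection fraction around 35%. Experience is limited, so calculate group size from your own pilot's variability and allow for deaths during induction. The ventricle will still be compensated and free of fibrosis, so you cannot test reversal of overt failure.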